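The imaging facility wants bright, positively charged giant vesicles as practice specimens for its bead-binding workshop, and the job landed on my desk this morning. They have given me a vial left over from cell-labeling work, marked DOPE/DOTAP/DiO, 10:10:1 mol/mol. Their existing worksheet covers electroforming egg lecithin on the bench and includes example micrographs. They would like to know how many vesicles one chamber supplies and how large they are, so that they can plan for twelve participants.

Ordinarily I would swell anywhere above the chain-melting point, which allows the bench, but that rule only ensures fluid chains. It does not tell me whether the layers can come apart. One part in 21 is nearly 5 mol% DiO, enough to make this carbocyanine a structural ingredient. In DOPE/DOTAP, such a load can join neighboring bilayers by 20 °C, and heating toward 37 °C adds more junctions and inverted micellar structures. Plasma cleaning and harder driving alone would leave me with a few floating clumps.

So my first purchase or loan is a cooling stage that holds the chamber at 3 ± 1 °C, where the blend should be lamellar.

For the film, I need about 15 µL of a roughly 1 mg/mL chloroform solution on ITO slides cleaned in nitrogen plasma, followed by 15 minutes of vacuum. I then fit a 1 mm spacer, fill with 150 mM sucrose, and apply the field for three hours in the cold. I will begin at the amplitude normally used for DOPC and go higher in later cold batches, noting whether extra yield costs me diameter.

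Meanwhile, the coverslips get 10 minutes in 1 mg/mL avidin and a rinse to limit adhesion. The vesicles go into glucose of the same osmolarity and rest for half an hour at 20 °C. Only those on the bottom enter my count and size estimate. If there are none, I will verify how cold the chamber really was before remaking the coating.

Participants can use the microscopes at room temperature. I should tell them that good specimens may look motionless at the edge and carry fluid domains about twice as bright as the rest.

This temperature is a working choice, and the mechanism is unproven. One otherwise identical bench batch will show me how much cooling matters for this particular vial.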